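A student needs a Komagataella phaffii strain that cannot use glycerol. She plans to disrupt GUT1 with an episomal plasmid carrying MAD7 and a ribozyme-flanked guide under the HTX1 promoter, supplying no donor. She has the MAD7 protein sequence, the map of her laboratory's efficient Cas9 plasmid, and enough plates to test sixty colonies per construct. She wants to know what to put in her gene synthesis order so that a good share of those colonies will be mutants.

A mutant arises only when nuclease is made, enters the nucleus with its guide, cuts, and leaves a break that is repaired incorrectly. Codon choice influences production, while the nuclear localization signal (NLS) directs import. Both therefore affect the same supply of nuclear enzyme, and neither can be judged alone. More enzyme need not be better, although toxicity from an excess remains unproven.

It follows that a signal adequate for one protein may fail another. In K. phaffii, Cas9's usual SV40 signal generally leaves human-codon MAD7 making few mutants or none. The host's Set7 signal does much better, but editing still ranges from a minority of colonies to most, depending on the particular human optimization.

She should therefore order an exact coding sequence validated with Set7, with reoptimization prohibited, arranged as MAD7 without its stop, the Set7 NLS, then a stop. Lacking one, she should compare several versions. Because support comes from a single vector system, she should measure p = glycerol-defective colonies/60 for each construct, confirm several by sequencing, and keep the best pairing.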